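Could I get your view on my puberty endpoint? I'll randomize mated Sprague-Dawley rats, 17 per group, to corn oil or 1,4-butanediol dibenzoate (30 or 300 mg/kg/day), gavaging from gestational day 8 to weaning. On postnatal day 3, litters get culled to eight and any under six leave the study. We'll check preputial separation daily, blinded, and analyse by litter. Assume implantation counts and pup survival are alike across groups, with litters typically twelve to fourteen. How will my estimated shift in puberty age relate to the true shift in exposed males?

The step I'd think about is dropping litters under six, since that happens after dosing starts. If the compound killed embryos or pups, you could lose the worst-affected litters and underestimate the effect. But implantations and survival are alike across groups, and a litter would need to be less than half the usual twelve to fourteen to be excluded. That should remove only the odd litter, for reasons unrelated to treatment, so it won't move the comparison appreciably.

Culling to eight evens out competition for milk, randomization balances the dams, and analysing by litter handles the similarity between brothers. Daily checks record separation about half a day late on average, but that occurs in every group and cancels in the difference. If litter means have a standard deviation of roughly 1.5 days, 17 litters per group gives a standard error of about half a day for each comparison.

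Your estimate should be essentially unbiased for the true shift at each dose, with a 95% interval of roughly a day either way.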